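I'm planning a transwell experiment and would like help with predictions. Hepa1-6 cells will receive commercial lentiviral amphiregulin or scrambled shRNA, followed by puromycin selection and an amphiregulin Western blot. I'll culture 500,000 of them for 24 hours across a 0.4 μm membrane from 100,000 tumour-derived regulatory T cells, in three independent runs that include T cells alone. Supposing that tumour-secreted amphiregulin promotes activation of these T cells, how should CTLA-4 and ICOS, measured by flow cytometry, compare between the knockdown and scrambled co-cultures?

Let's trace amphiregulin from the tumour cell outward. It starts as a membrane precursor, is shed, and then either diffuses away or binds heparan sulfate and EGFR on the tumour cells. Could too much stay behind? Nearly all would have to be retained to erase the contrast. With half a million cells supplying a small volume for 24 hours, that is unlikely, and 0.4 μm pores readily pass the soluble protein. An ELISA on the T cell compartment would confirm delivery more directly than the Western blot.

Next it reaches Tregs, which can make some amphiregulin themselves. That source is present in both arms, so it could narrow the gap, but it would have to saturate the response to close it. Transduction and selection are also matched by our scrambled control.

Finally, activation becomes fluorescence. ICOS is on the surface, but most CTLA-4 is inside the cell, so we should stain it after permeabilisation and gate on live Foxp3-positive cells.

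Under your supposition, CTLA-4 and ICOS should both be lower with knockdown cells than with scrambled cells. The knockdown values will probably remain at or above those of T cells alone, because residual amphiregulin and other tumour factors still cross the membrane.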